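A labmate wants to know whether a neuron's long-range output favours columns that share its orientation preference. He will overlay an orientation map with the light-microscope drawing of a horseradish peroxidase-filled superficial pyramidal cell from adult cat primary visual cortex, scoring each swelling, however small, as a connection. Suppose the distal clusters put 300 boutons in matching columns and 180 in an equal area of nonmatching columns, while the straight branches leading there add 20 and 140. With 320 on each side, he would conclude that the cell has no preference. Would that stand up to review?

The tie would rest on overcounting the straight branches. In these neurons roughly half of linking swellings have mitochondria but no vesicles and make no synapse, while cluster boutons are almost all synaptic. Because his linking swellings fall mainly in nonmatching columns, the error inflates that side and masks a preference.

He should keep the compartments apart, leave cluster boutons at one each, and apply a weight k, from 0.4 to 1, to the linking swellings. The matching share is then (300 + 20k)/(480 + 160k). It runs from 50% at full weight to about 57% at the lowest, so the reading changes from no bias to a modest one.

That change calls for serial electron microscopy. He should cut samples of clusters and linking branches at 60 nm and examine each mapped swelling for vesicles and a postsynaptic density, keeping size classes and myelinated stretches distinct. He can expect k near one half, and should then replace the claim of a tie with a matching share of about 55%.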